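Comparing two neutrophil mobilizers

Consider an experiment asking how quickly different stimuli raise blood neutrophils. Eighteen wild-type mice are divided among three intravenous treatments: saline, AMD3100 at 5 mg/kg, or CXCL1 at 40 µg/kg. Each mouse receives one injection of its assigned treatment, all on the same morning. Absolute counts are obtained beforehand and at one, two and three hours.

These doses can be rapidly lethal when one mouse receives both simultaneously, which is why combination protocols give AMD3100 20 minutes ahead of CXCL1. That evidence is slight and laboratories differ, so anyone adding a combination group should check the staggered schedule in a small, closely watched pilot.

Here, no animal receives both agents, so the experiment proceeds as designed. Take the injection as time zero, divide each count by the same animal's baseline, and compare the time courses with saline. Report absolute counts alongside the fold changes.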